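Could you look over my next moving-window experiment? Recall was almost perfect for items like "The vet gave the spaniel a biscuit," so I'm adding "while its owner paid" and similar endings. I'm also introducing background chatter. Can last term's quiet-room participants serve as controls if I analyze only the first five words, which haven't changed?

Run new controls. Randomly assign people to quiet or chatter, and give everyone the extended sentences with the same questions, fillers and number of trials.

Your first five words are not protected by coming early. In this display, lengthening a sentence can make its unchanged words roughly 25% faster to read, even when recall is always tested and has become harder. With the old controls, chatter could appear to help reading.

That size is tentative. To check it, randomize a third group to the original sentences in quiet, and compare the two quiet groups.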